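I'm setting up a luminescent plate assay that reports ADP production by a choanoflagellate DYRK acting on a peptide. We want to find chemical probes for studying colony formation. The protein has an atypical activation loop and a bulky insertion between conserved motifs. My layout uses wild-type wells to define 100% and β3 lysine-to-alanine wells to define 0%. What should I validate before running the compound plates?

Validate the zero first. Whatever the detector, a DYRK this far from consensus might keep something like half its turnover without that lysine. Your assay window would then shrink by half, and a compound giving 50% inhibition would appear to give 100%. Nobody can yet say how many divergent kinases behave this way, so devote a plate to finding out.

Load it with wild type, the lysine variant, a catalytic-aspartate variant and a few activation-loop variants, including tyrosine to phenylalanine. Use the same enzyme concentration throughout, and include mock-purified material. Confirm with ADP standards and a time course that both detection and reaction are linear. Use enough replicates to separate twofold differences.

Express each mock-subtracted signal as a percentage of mock-subtracted wild type. Let a stable, unaggregated variant that reads near mock define zero. Because ADP can also arise without peptide phosphorylation, include wells lacking peptide.

Keep to that choice even if the lysine variant disrupts colonies most strongly. Substantial activity is compatible with dominant interference, and a catalytically dead protein may leave colonies looking normal.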